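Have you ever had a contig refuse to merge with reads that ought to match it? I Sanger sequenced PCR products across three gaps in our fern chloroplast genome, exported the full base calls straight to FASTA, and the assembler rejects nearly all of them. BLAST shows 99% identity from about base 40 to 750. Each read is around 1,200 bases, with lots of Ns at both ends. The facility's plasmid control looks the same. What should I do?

Your reads almost certainly need trimming. A Sanger read usually gives 700 to 900 good bases, and you have exported the noise on either side too. BLAST aligns the good middle and ignores the rest, whereas the assembler expects overlaps to run to the ends, and FASTA gives it no quality scores to work with. The matching control fits ordinary read limits, so there is no reason to repeat the sequencing.

Go back to the .ab1 files and quality trim at about Q20, or an error limit of 0.01, in Geneious or a similar program. For a quick test, cut one rejected read to bases 50 to 700 and assemble it again. Check the chromatograms wherever reads disagree, and aim for at least 50 to 100 bases of overlap at each join.

If a trimmed read still fails, see whether its match stops short of the contig's tip. Contig ends are often wrong, so cut back to the last agreeing stretch and retry. If it matches two places, you may be in the inverted repeat, and should assemble that gap separately with just its flanks.

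Finally, compare each product's size with your trimmed reads. Anything over about 1.3 kb may not meet in the middle and will need a walking primer about 100 bases before the good sequence ends.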